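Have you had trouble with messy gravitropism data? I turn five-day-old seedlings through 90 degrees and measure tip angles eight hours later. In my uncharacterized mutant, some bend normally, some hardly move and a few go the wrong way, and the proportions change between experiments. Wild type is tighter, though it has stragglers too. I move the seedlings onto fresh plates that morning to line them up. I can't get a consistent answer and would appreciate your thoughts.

My first suspect is the morning transfer, since handling or drying can stall roots. Sow directly in rows on 1% agar, grow vertically and turn the plates untouched. If you must transfer, allow a day's recovery. Turn at the same hour and keep them dark afterward, so that phototropism doesn't interfere. Keep the light schedule before turning identical too, since a dark start followed by light can worsen gravitropism in the weak auxin biosynthesis mutant wei8, and possibly in others.

The mutant may also really be partly agravitropic, which produces just this scatter, including wrong-way roots. Compare transferred and undisturbed seedlings of both genotypes, about 40 each, scanning at 0, 4, 8 and 24 hours. Measure elongation too, since a stalled root cannot bend. If undisturbed mutants grow well but still wander, that is your phenotype, so report the angle distribution across three experiments.

If distinct classes persist, test progeny from individual plants, because the line may still be segregating.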